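Protein clumped onto silica beads can sit in the digestive enzyme trypsin all night at room temperature and still yield fewer identified proteins than a brief, hot digestion with heat-stable trypsin. One untested explanation is that the cool clumps remain closed to the enzyme. Any assay that works from the outside inward reports only the portion it can get at.

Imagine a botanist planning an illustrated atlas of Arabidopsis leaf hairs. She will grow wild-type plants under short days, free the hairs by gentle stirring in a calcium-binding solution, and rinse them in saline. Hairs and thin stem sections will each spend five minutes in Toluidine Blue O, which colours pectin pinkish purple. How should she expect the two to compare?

One exposure is serving both opened and unopened material, and the less accessible specimen generally seems to hold less. Her dye corresponds to the trypsin, and the undamaged hair wall probably to the clump. The sections will colour while most hairs stay clear or faint, inviting a caption saying that isolation washed their pectin away.

The analogy cannot supply the remedy, for a long wait leaves the bead digest short but does work for these cells. Stirred hairs turn pinkish purple within about an hour, a colour that vortexed hairs reach in five minutes. She should leave hers in 0.01% dye for at least an hour in the dark, keeping the short stain for her sections. Only if they remain pale, and a second sample also stains weakly with Ruthenium Red, should she suspect pectin loss and test for it chemically.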